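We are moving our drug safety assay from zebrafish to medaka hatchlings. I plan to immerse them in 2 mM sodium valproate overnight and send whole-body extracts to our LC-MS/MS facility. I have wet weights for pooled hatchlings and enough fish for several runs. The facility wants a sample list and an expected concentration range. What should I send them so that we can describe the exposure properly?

Send a time course, and warn them that levels may be very low. In 6–7 dpf zebrafish, a reasonable expectation for millimolar valproate is 1–3% of the bath, running about 1 : 3 : 1 at 5 min, 1 h and 18 h. A steady rise to a plateau assumes that uptake and elimination rate constants stay fixed, which they need not. An overnight sample alone could therefore understate earlier exposure about threefold.

Even in zebrafish, laboratories get mixed results, so use your first medaka run to check both the size and the shape.

1. Harvest at 5 and 30 min and at 1, 3, 8 and 18 h, since the peak time is unknown. Use six or more hatchlings per pool, and run the series on three days.
2. Rinse each pool for 15 seconds in 1% bovine serum albumin. Include fish that are only dipped and rinsed, because clinging bath equal to 1% of body volume could rival the true signal.
3. Request standards in hatchling homogenate covering tissue levels of 2–200 µM, or 0.1–10% of your bath, and widen the range if the pilot requires it. Multiply tissue concentration by pooled mass / extract volume to get the extract concentration. For example, 5 mg at 20 µM extracted into 100 µL gives 1 µM. Do not dilute the overnight samples in advance.
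4. Calculate µM as ng/g divided by 144.2, the molecular weight of valproic acid, taking tissue density as 1 g/mL. Plot the points before considering a plateau fit.
5. If levels drop, measure the drug and pH in the remaining bath, score health and movement, and search for metabolites before crediting metabolism.
6. Record your safety endpoints at the harvest times. Effects may outlast high concentrations, and whole-body values will not tell you what reached the brain.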